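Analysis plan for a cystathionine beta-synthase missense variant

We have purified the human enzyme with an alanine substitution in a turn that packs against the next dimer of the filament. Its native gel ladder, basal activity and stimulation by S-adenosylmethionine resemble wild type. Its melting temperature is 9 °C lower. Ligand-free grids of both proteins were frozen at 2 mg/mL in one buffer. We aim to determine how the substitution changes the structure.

We will search for free dimers first, because an altered contact and reduced stability warn that filaments may be missing. The normal assays cannot exclude this: dimers catalyze and respond to activator, and gel bands do not establish filaments in ice. Tracing could therefore overlook most particles.

We will blob-pick at dimer dimensions, extract in boxes 1.5–2 times the dimer's longest axis, and add a larger pick for tetramers. No helical symmetry will be imposed. Since some interface variants still polymerize, we will inspect micrographs and reference-free classes against wild type, adding tracing only if filaments appear.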